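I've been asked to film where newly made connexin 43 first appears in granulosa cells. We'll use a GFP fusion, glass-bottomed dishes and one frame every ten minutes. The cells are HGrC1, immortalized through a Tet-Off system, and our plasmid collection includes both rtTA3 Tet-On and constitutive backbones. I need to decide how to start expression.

Whatever I choose will go into cells that somebody has already rebuilt for another purpose. Old stocks can hold things that their everyday description omits, and I would read the consequences as my own result. I remember the wheat line 1AL6, which retains markers from a supposedly deleted chromosome segment, possibly because the material moved elsewhere. Anyone trusting its label maps those markers wrongly.

My hidden passenger would be tTA, the Tet-Off activator. In a stable Tet-On line, fusion protein would already have reached its destinations before I added doxycycline. I could mistake old junctions for the first sites of delivery.

So I can't predict induction from the plasmid map. HGrC1's tTA keeps Tet-responsive promoters running without drug, even with rtTA3 present, and doxycycline would probably just hand the promoter over with little change in output. Tetracycline-free serum would leave tTA working, too. I'll transiently transfect the constitutive construct and start filming before fluorescence appears, so that delivery sets the onset. I'll confirm that the opening frames are as dark as untransfected cells. If I later need a stable line, I'll use a cumate switch.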